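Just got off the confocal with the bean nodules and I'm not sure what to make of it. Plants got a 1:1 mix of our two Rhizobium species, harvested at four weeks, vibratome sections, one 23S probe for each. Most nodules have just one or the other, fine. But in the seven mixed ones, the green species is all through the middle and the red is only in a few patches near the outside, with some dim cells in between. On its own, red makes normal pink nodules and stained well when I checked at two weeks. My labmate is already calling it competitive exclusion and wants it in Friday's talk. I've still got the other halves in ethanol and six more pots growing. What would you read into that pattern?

I wouldn't call it exclusion yet. Your probes report ribosome content as well as presence, so those dim cells could hold red bacteroids that have become less active or begun to senesce. Good staining alone at two weeks doesn't establish detection at four, or that the two probes are equally sensitive in mixed nodules. Green may also simply have arrived first, since mixed nodules often develop clonal sectors.

Start with the red-only nodules from this harvest, at matching settings and depth. If their centres are dim too, suspect age or probe penetration. If they're bright throughout, the pattern is more interesting, though red could still be missed in the mixed ones.

Then section the other halves of all seven and add DAPI and a far-red EUB338, swapping the species dyes if you can. Dim cells packed with DAPI-stained bacteria but weak in EUB suggest low rRNA or poor access, so try thinner sections or amplified FISH. Strong EUB alone points to a species probe problem or a third bacterium. Cells without bacteria are probably the normal uninfected ones. Before comparing species, check that green and red together cover the EUB-positive area in each nodule. Report any shortfall as unassigned, since ignoring it inflates the better-detected species' share.

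Harvest three pots now and three in two weeks, plating half of each surface-sterilized nodule and typing colonies by PCR for comparison with FISH. Sow single-strain controls alongside a fresh mix for a time course.

For Friday, show it as uneven signal in seven mixed nodules, alongside your green-only and red-only counts, which better measure competition for nodulation.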